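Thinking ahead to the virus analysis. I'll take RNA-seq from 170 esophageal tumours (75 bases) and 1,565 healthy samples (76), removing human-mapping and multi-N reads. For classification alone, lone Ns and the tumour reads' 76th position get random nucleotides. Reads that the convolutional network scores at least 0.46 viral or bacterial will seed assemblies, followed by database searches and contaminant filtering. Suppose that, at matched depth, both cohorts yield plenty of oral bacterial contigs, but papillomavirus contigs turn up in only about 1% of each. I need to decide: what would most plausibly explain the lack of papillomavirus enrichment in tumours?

The network only selects reads to seed assembly. Identification comes afterwards, from database searches on contigs built from the original sequences, so the random nucleotides never enter a contig. A virus is missed at the classification step only if essentially none of its usable reads passes the threshold.

Every tumour read is padded, so any harm from padding would fall mainly on that cohort. However, the change is one terminal base in 76, about 1.3% of the input, and is comparable to a single sequencing error. Filling a lone N is similarly small and applies to both cohorts. Some scores near 0.46 may cross in either direction, but a tumour expressing papillomavirus genes should supply many different reads, each a potential seed. To hide real enrichment, that one base would have to suppress nearly all of them, in tumour after tumour. That is implausible, and the plentiful oral bacterial contigs show that padded reads are passing classification and seeding assemblies. Matched depth also removes unequal sequencing effort as an explanation.

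The most plausible explanation is that transcriptionally active papillomavirus really is rare in these tumours and is not driving most of them. Papillomavirus-driven cancers generally keep expressing E6 and E7, so RNA-seq is well suited to finding them. The occasional positives in both cohorts are consistent with incidental infection or trace background.

A rate of 1% corresponds to about two tumours and sixteen healthy samples. Two in 170 is compatible with a true prevalence of up to roughly 4%, which leaves room for a rare viral subset but not a common one. I will report low prevalence with no detectable enrichment, give the counts and confidence intervals, and keep the padding step as planned.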